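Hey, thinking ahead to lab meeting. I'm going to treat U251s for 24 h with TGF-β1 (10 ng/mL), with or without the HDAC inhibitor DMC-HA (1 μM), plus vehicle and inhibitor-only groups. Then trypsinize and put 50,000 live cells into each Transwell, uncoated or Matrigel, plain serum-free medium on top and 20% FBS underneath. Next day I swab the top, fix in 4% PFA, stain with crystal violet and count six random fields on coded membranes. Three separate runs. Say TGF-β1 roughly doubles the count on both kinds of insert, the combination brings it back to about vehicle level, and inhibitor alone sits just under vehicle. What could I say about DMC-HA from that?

A Transwell count reflects how many live cells go in and how readily they cross, so toxicity or slower division could mimic reduced movement. Here, though, you load equal live numbers, the drug is absent from the inserts, and one night allows little division. Lingering damage sufficient to halve the combination's count should also pull inhibitor alone well below vehicle, and it barely moves.

So, if the three runs agree, you can say that pretreatment with 1 μM DMC-HA largely prevents the TGF-β1-induced increase in U251 migration and Matrigel invasion, with little effect on baseline movement. Because both inserts change in proportion, reduced motility could account for both results.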